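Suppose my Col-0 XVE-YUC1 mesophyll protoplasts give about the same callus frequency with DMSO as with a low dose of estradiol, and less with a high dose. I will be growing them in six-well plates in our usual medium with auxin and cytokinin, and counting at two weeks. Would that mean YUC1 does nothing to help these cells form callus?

It would not, because my DMSO wells may already contain the benefit. Uninduced XVE-YUC1 protoplasts form callus more often than wild type, probably because leaky expression gives them a small, helpful dose of auxin. Using those cells as my reference subtracts that gain away. Vehicle and low dose could tie while both beat wild type.

I will plate Col-0 alongside the line, give both genotypes no treatment, vehicle and each estradiol dose, and judge YUC1 by the difference between genotypes in each condition, starting with zero estradiol.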